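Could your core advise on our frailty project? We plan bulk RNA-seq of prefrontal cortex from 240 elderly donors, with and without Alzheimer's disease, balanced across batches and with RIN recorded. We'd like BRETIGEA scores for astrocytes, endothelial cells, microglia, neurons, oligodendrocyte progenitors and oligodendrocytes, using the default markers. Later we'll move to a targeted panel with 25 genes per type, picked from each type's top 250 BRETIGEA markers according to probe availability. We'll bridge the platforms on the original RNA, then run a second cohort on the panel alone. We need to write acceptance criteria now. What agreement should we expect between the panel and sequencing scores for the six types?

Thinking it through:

BRETIGEA summarizes each marker set by its leading component, using 50 markers by default. Your panel therefore changes both the platform and the genes, since 25 picked from 250 would share only about five with the default set. Agreement depends on whether lower ranked markers follow the same signal as the top ones.

Batch and degradation seem manageable, given your balancing, recorded RIN and use of the same RNA for bridging. With 240 donors, the correlations will also be reasonably precise. Is 25 genes too few? Probably not for neurons, astrocytes, oligodendrocytes or microglia, which have deep lists of strongly covarying markers. Endothelial cells are scarce, but their expression is distinctive enough that I expect substitution to work there too.

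Oligodendrocyte progenitors are where that argument weakens. They contribute little cortical RNA and have relatively few exclusive markers. Further down their list, genes enriched in progenitors on a per cell basis can get most of their bulk signal from neurons, astrocytes or mature oligodendrocytes. A subset chosen by probe availability could then track a different population, especially when Alzheimer's disease is shifting neuronal and glial expression. Even perfect probes would not fix that, and the second cohort would have no sequencing to expose it.

My expectation is strong agreement for five types, roughly 0.8 to 0.95 as a planning estimate, with endothelium toward the lower end. Progenitor agreement could be much poorer. I'm fairly sure it is the weakest link, though I can't put a dependable number on it.

I would require a correlation of at least 0.8 for the five and make the progenitor score exploratory unless it separately meets that bar. Before ordering probes, score the proposed 25 gene sets within your sequencing data against the defaults, so that a failing progenitor set can still be changed.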